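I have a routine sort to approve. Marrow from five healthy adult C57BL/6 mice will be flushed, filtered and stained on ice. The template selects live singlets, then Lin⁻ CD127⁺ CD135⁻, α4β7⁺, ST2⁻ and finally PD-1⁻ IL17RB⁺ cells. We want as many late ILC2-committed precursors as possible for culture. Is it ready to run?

Reading down the hierarchy, I see a general progenitor marker deciding which cells ever reach the stage-specific plot. When a cutoff is based on typical members of a group, its mistakes pile up in the least typical subgroup. Microbiologists lose real binders this way when they sort bacteria with a sugar-binding protein, then disregard every species too rare to detect beforehand.

Here the cutoff is α4β7, and the atypical subgroup is the very one we want. Expression drops as cells acquire IL17RB and stays down while they lose PD-1. We'd collect very little and might blame the preparation.

The template needs changing first. I'll delete the α4β7 gate but keep recording the channel. I'll add IL18Rα, which committed precursors retain and lose only after becoming ST2⁺. With fluorescence-minus-one controls to place the boundaries, we can then sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells.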